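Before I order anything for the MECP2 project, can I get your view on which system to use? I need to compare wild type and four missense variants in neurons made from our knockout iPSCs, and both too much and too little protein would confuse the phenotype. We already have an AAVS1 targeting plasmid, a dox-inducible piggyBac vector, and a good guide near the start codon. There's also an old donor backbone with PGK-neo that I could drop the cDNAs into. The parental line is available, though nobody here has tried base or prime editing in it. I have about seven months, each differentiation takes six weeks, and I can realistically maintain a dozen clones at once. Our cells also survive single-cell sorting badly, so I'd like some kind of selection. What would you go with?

I'd knock the cDNAs into the native locus using your start codon guide, since native regulation gives you the best chance of the right dose.

1. Check that the guide still cuts your knockout allele. MECP2 is X-linked, so in a female line, confirm you're targeting the active X and that inactivation is stable.
2. Use the e1 isoform, which predominates in neurons and starts in exon 1 (e2 starts in exon 2). Make the donors guide-resistant, with roughly 800 bp arms.
3. Flank PGK-neo with loxP sites and excise it before differentiating. A promoter just downstream may suppress the native one despite an intervening polyadenylation signal, so resistant clones could make little or no MeCP2. This depends on the locus, so blot wild-type clones for MeCP2 after excision. A cDNA with its own polyadenylation signal also bypasses native 3′ UTR regulation, so compare wild-type protein with parental neurons early.
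4. Select with G418, typically 50 to 200 µg/mL after a kill curve, and pick colonies by hand with ROCK inhibitor. Promoterless 2A-neo avoids the extra promoter, but MECP2 expression in iPSCs may be too low for selection.
5. Verify junctions, copy number and karyotype, then bank. Two clones per genotype plus parental and knockout makes twelve.

Allow three months for editing, leaving two differentiations and some slack. Measure RNA too, since missense variants can destabilise the protein.

Base editing the parental line preserves regulation better, and wins if all four variants are cleanly editable and someone can help. Otherwise, AAVS1 is the fallback, though its dose is artificial. I'd skip piggyBac, given its variable copy number and silencing during differentiation.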